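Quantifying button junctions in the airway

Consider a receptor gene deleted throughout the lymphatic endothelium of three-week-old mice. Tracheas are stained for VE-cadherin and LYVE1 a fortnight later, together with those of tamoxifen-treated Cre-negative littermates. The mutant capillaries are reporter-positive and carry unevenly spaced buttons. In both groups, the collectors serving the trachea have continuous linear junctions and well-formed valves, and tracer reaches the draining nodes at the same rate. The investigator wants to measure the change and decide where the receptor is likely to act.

The interpretation of a capillary defect depends partly on the vessels downstream. Where collectors are severely damaged, the capillaries feeding them can develop disordered buttons without losing the gene themselves. In this example, however, collector walls, valves and transport are all normal. There is no collector failure to explain the phenotype, and the standard comparison between genotypes applies.

1. Select equivalent regions of each trachea, such as the mucosa between the same cartilage rings. Recognize capillaries by their blind ends and network position as well as by LYVE1.

2. Sample at a consistent distance from the tips, because junctions normally become more continuous toward the collectors. Acquire all stacks with the same settings, and conceal the genotypes before analysis.

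3. Trace the VE-cadherin segments along cell borders. Record the length of each button, the distance to the next, and its angle to the local border. Gaps are part of normal capillary structure and should not in themselves be counted as damage.

4. Define a normal range for each measure from the littermates, for instance the central 95 percent of control values. For every animal, divide the number of measurements outside that range by the total number made.

5. Compare these fractions between genotypes, and give the difference with a confidence interval. The mouse is the experimental unit, since buttons from one trachea are not independent observations.

6. Present the reporter images and the existing collector and tracer findings beside the capillary measurements, so that readers can see the basis for the interpretation.

If the difference holds up, the straightforward reading is appropriate: the receptor is needed for normal button organization and most likely acts in the capillary endothelium. An additional cross to delete it only in collectors is unnecessary for this conclusion. Whether each cell needs its own receptor, or can be supported by its neighbors, is a finer question that mosaic deletion can address.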